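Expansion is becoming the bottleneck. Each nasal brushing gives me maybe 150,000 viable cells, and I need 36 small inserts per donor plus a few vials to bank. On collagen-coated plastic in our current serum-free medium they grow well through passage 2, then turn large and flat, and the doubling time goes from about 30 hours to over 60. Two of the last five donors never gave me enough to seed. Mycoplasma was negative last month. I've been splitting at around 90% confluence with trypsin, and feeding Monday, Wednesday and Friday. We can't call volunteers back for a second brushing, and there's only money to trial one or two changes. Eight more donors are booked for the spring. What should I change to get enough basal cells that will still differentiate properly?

I'd add a ROCK inhibitor and a TGF-beta pathway inhibitor to your current medium, using 5 to 10 µM Y-27632 and 1 µM A83-01 from first plating. Large, flat, slowing cells by passage 3 are typical of senescence in conventional serum-free medium, and this combination usually buys several more passages. It's cheap and needs no feeders.

Make the second change a free one by splitting at about 70% confluence, since crowding pushes basal cells towards squamous differentiation. Keep trypsin exposure short and neutralise it properly with inhibitor or serum, because your medium won't. Reseed at around 3,000 to 5,000 cells per cm², and feed every other day if you can.

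The numbers are within reach. Assuming 6.5 mm inserts at 50,000 to 100,000 cells each, plus four vials of 500,000, you need about 4 to 6 million cells. Even if only a tenth of the brushing attaches and grows, that's eight or nine doublings, so aim to seed by passage 2 or 3. Start each brushing in one or two coated wells of a six-well plate, and freeze a vial at the first split as insurance.

Before spring, thaw early vials from two or three donors, including a poor grower if you have one, and compare your medium with and without inhibitors. Record cumulative doublings, then take both arms through four weeks at air-liquid interface, checking resistance, ciliary beating, acetylated tubulin and MUC5AC. Remove the inhibitors by airlift. Differentiation can decline while growth still looks good, so choose your passage limit from the cilia.

If that falls short, conditional reprogramming on irradiated or mitomycin-treated 3T3-J2 feeders with Y-27632 is the strongest fallback for tiny samples, though it takes more work. PneumaCult-Ex Plus is the simpler alternative if you can afford a new medium. Whichever wins, use it for all eight donors, since expansion conditions affect the resulting epithelium.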